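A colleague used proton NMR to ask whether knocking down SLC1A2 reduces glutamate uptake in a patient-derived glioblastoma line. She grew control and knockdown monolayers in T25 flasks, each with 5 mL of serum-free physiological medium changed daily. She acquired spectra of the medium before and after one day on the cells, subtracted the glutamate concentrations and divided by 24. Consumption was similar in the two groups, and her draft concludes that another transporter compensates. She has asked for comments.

The conclusion does not yet follow, because both sets of flasks may have run out of glutamate. At roughly 100 µM, each held about 500 nmol. Established monolayers of this type can take all of that within about 3 hours and sit near zero for the remaining 21. Even a knockdown that cut uptake by three quarters could finish in about 12 hours. Whatever the instrument, the subtraction would then return the amount supplied.

She should first inspect the day-old spectra. If glutamate is lost in the noise, both rates are lower bounds, and the control's could be too small by a factor of eight or more.

The essential revision is a time course concentrated just after the feed. Keeping the present density and volume, she should collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with matching cell-free flasks. NMR samples are fairly large, so parallel flasks for each time would avoid shrinking the volume.

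After correcting for cell-free changes, she should fit each group's early, roughly linear fall. That fall in µM per hour, times 5 mL, divided by the flask's protein in mg, gives uptake in nmol per hour per mg. These are the values to compare. The starting concentration divided by the fall estimates when each flask is exhausted, and that time will scale roughly with medium volume per cell.

Each fit needs several points well above the detection limit, which deserves care given NMR's modest sensitivity. Removing the final fitted point should leave the slope almost unchanged. If these conditions are not met, she needs earlier samples or a larger volume. She should also quantify glutamine, whose secretion would be consistent with conversion of some of the glutamate.

Evidence for such fast depletion is mixed across laboratories, so her own curves must establish whether it happens here. The claim about compensation should wait for them.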